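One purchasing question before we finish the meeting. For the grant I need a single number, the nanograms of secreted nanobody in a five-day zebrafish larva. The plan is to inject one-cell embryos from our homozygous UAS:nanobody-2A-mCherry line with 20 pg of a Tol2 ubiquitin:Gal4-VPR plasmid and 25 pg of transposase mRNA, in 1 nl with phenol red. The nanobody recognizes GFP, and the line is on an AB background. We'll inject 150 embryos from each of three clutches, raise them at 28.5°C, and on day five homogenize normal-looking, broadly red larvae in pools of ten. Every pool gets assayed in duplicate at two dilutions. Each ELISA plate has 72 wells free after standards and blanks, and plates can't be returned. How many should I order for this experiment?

The ceiling is 450 larvae, or 45 pools at four wells each. That makes 180 wells and three plates, but only if nearly every embryo qualifies. One plate holds 18 pools, so I would need a second only if more than about 40% of injected embryos ended up both healthy and broadly red.

What could leave those plates unused? The nanobody has no GFP target in the stated background, so I see little danger there. Homozygous parents should give every embryo the responder, and the DNA, transposase and phenol red are routine. UAS silencing could reduce the red fraction, although that would show under the microscope.

The driver worries me more. Twenty picograms is an ordinary plasmid dose, but this plasmid expresses a very strong activator everywhere, and strong Gal4 activators can be toxic to embryos. Injection is mosaic, so the broadly expressing embryos could be the ones that deform or die, while those with a few red patches develop normally. Early fluorescence and overall survival could both look respectable, yet leave almost nothing meeting both criteria on day five. Nothing stated shows that such larvae can be obtained, and assuming a typical yield would skip the very thing that determines the order.

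Finding out costs one clutch and five days. Siblings injected with the same mix lacking the driver plasmid would show whether losses come from the construct or from handling. If the yield is good, three to five pools per clutch would give the grant its number in 36 to 60 wells, although a homogenate gives total nanobody per larva, including any not yet secreted.

I would order no plates today. Inject one clutch alongside those sibling controls and count the normal, broadly red larvae on day five, then order one plate if about 30 or more of 150 qualify. Toxicity is only a risk, but I am confident the count should precede a nonreturnable purchase.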